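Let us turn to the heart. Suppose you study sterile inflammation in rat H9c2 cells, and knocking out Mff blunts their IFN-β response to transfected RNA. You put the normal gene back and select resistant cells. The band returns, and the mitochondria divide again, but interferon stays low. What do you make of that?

Ask which form of Mff you restored. Stable expression can leave it excessively phosphorylated at its AMPK site, and that form supports fission but fails to support MAVS signaling. Your band and your pictures cannot establish antiviral function. So measure phosphorylated over total Mff against parental cells. Then repeat the interferon assay with transient wild-type Mff, or with a stable line carrying the rat equivalent of non-phosphorylatable S146A, which sacrifices normal AMPK control. Our evidence comes only from mouse fibroblasts, so you need that blot to check the explanation here.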